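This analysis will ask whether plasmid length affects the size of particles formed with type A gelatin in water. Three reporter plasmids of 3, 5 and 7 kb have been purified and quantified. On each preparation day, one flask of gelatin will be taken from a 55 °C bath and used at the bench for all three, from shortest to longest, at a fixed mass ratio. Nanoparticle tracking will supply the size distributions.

Gelatin–DNA particle sizes reflect the temperature at mixing: expect roughly double the diameter and a wider spread at 55 °C than at 37 °C. A cooling flask could therefore mimic an effect of plasmid length. After dissolving the gelatin, we will hold it and every plasmid at 37 °C, confirm this with a probe, and mix in random order. Preparations mixed hot will be remade before lengths are compared. The effect may vary between gelatins, so one plasmid will also be mixed at 55 °C as a separately analyzed control.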